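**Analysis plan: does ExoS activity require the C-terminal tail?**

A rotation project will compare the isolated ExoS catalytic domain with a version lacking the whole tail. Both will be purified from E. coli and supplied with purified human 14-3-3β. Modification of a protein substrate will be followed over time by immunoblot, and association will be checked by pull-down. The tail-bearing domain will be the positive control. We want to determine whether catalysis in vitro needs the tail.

**Primary comparison.** The conclusion will rest on the tailless domain prepared in two ways: made alone and mixed with 14-3-3β, or co-expressed and purified with it. This domain is inactive by the first route and active by the second, so mixing alone would wrongly make the tail look essential. Both preparations will use the same strain, induction, enzyme concentration and excess of partner.

**Controls.** A co-expressed, catalytically dead tailless mutant will define contaminating activity. The tail-bearing control will validate mixing for that construct only. A positive pull-down will count solely as association, because the tailless domain binds even when inactive.

**Analysis.** Samples will share a blot, and band intensities within the linear detection range will be plotted against time. Product above the dead-mutant background only in the co-expressed preparation will identify mixing as a false negative.

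**Conclusion.** The tail may still contribute to rate, since full recovery by co-expression is not established. If the co-expressed truncation modifies the substrate, we will report that catalysis in vitro does not require the tail.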